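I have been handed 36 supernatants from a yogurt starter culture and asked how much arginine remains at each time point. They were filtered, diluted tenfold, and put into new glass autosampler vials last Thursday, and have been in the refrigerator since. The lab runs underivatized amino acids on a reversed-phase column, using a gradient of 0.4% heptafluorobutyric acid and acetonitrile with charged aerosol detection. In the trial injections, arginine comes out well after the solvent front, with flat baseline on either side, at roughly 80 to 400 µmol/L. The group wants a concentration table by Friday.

New glass and nearly a week in the refrigerator make me pause, so I should work out whether they matter here.

They matter in anion-exchange chromatography with pulsed amperometric detection. Arginine is barely retained on that column, and unwashed glass gives an early peak that gets integrated with it. The peak grows during storage and can add a couple of µmol/L in a week, which ruins a dilute sample. On that system I would use polypropylene and inject stored water blanks.

Our separation is reversed-phase, however. Heptafluorobutyric acid pairs with arginine and holds it on the column, and the trial injections show it standing clear of the early peaks. The vial bias depends on co-elution, and that is absent here. I can keep these vials and quantify in the ordinary way.

1. I will prepare standards that bracket the samples, from about 50 to 500 µmol/L. This is comfortably above the method's quantification limit of roughly 10 µmol/L.
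2. I will run the usual blank and then the standards. Charged aerosol response is often curved, so I will inspect the residuals and use a curved fit if they call for it.
3. I will run uninoculated medium alone and spiked at three levels, looking for 90–110% recovery. Recovery is the spiked result minus the unspiked result, divided by the amount added, times 100.
4. I will inject the samples with a check standard at regular intervals to catch drift. Anything above the top standard gets diluted further, and anything below the bottom standard gets rerun at a smaller dilution or with lower standards.
5. I will read each concentration from the curve and multiply by its dilution factor, which is ten unless I changed it.

There is no vial correction to make and no reason to prepare the samples again. If the routine checks pass, the table can go out on Friday.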